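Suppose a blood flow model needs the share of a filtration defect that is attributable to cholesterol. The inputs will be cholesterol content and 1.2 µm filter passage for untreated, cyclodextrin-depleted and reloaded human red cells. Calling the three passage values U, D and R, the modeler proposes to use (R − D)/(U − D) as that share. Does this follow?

U − D reflects everything depletion disturbed, whereas R − D reflects only what reloading repaired. Their ratio can therefore represent cholesterol's share only if reloading reverses all of cholesterol's changes. But add-back can fully restore content while cholesterol-enriched rim domains stay missing and passage stays poor. R then lies near D, giving a ratio near zero without cholesterol's distribution ever having been restored. A rescue thus requires both untreated content and R ≈ U. If both hold, accept it. If only content returns, enter cholesterol's share as undetermined, rather than zero.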